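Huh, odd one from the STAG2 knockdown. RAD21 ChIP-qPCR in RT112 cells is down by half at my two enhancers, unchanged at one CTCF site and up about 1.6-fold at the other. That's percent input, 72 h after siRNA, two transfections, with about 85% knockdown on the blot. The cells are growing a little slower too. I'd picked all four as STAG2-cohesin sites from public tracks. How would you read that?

I'd read it as loss of STAG2-cohesin at the enhancers, with STAG1-cohesin maintaining or increasing occupancy at the CTCF sites. RAD21 is in both complexes, so your ChIP measures their sum. STAG1 substitutes well at CTCF sites and less well at enhancers, which fits your pattern. A STAG2 peak in a public track doesn't make a site exclusive to STAG2, and most CTCF sites carry both forms.

I'm less sure of the 1.6-fold rise. It could reflect STAG1-cohesin's longer residence at CTCF sites, but with two transfections it is also within ordinary ChIP variation. Check that each transfection shows it, and that it survives comparison with your unchanged CTCF site and a negative region. The remaining 15% of STAG2 could also be holding on at strong sites, though that would explain retention better than a gain.

The quickest test is STAG1 and STAG2 ChIP-qPCR alongside RAD21, on leftover chromatin if you have it. STAG2 falling at all four sites while STAG1 rises at the CTCF sites would support substitution. STAG2 persisting there would point to incomplete depletion. For the repeat, use at least three transfections, a second STAG2 siRNA and a few more sites of each class. Match chromatin amounts, ideally add spike-in chromatin, and blot for STAG1, since its level can rise after STAG2 loss.

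Slightly slower growth wouldn't worry me much, but fix the cells at matched confluence and save some for a DNA content profile, because a cell cycle shift can change cohesin occupancy. If only one siRNA slows growth, suspect an off-target effect.

Should the STAG1 antibody ChIP poorly, knock down STAG1 alone and together with STAG2, and ask whether the retained RAD21 disappears in the double. Harvest at around 48 hours and check the cell cycle profile, since losing both causes mitotic arrest and death, which would lower the signal on their own.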